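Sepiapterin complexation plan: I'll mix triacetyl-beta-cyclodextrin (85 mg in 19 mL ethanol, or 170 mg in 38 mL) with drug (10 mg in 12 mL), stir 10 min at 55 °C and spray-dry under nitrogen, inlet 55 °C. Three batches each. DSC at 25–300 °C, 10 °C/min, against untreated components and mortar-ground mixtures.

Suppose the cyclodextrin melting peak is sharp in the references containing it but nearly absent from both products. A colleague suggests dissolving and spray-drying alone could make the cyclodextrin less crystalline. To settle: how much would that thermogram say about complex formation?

I start with what that peak measures, which is the melting of crystalline triacetyl-beta-cyclodextrin. Its loss tells me that little crystalline material is present at that temperature, but doesn't tell me whether anything occupies the cavities. Inclusion could prevent crystallization, but so could drying too quickly for a lattice to form.

How likely is the second explanation here? This is a bulky, fully acetylated molecule, dissolved at only a few milligrams per millilitre and dried within seconds at a temperature far below its melting point. Those conditions favour a glass with or without drug. My untreated and mortar-ground references never go through that step, so they differ from the products in processing as well as in possible complexation. Amorphous cyclodextrin might recrystallize during the scan and then melt, but I can't assume that it would at 10 °C/min. Even if it did, drug merely dispersed in the glass could hinder that recrystallization.

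Do the two ratios help? With molecular weights of about 237 and 2,018, I have roughly 42 micromoles of drug and either 42 or 84 of cyclodextrin. If the complex is 1:1, at least half the host in the second product must be empty, so losing its peak too would suggest that uncomplexed host is amorphous. A complex with two hosts per drug remains possible, but the thermogram can't establish it.

My colleague is therefore right, and the result would say very little about complex formation. I would spray-dry each component alone under identical conditions, then scan them separately and gently blended, looking for glass transitions and recrystallization as well as melting. I expect powder diffraction to show that the cyclodextrin is largely amorphous even without drug. To claim inclusion, I would want evidence of contact between sepiapterin and the cavity, ideally from solid-state NMR, with ROESY as support for binding in solution. Until then, I would call the products spray-dried dispersions.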